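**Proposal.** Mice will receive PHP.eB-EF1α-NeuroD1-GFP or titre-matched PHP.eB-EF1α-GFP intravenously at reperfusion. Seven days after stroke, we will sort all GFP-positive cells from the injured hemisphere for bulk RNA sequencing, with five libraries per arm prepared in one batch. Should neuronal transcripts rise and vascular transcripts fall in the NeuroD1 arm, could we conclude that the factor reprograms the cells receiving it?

**Review.** The samples are defined by a label whose distribution could depend on the treatment. Whenever that is so, the two arms may contain different kinds of cell, and a difference in membership will read as a change within cells.

GFP is that label here. In the control arm, expect something like half of the labeled cells to be endothelial. In the NeuroD1 arm, expect mostly neurons and only about 1% endothelium. That alone could produce your predicted result without a single cell changing identity. The shift is unexplained, and counting green cells cannot separate altered entry from silencing, weaker expression or cell loss.

A reporter-only vector does not tell you which cells express the therapy, even when capsid and promoter are identical. Before sequencing, map each construct in stroke mice at the planned dose, on days 3 and 7, staining for GFP, NeuroD1, CD31, NeuN and glial markers. Then compare like cell types between arms, planning each sort from that vector's own yields. For endothelium, consider sorting on CD31 regardless of GFP. Any claim of changed identity will also need independent lineage tracing in animals given the NeuroD1 construct.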